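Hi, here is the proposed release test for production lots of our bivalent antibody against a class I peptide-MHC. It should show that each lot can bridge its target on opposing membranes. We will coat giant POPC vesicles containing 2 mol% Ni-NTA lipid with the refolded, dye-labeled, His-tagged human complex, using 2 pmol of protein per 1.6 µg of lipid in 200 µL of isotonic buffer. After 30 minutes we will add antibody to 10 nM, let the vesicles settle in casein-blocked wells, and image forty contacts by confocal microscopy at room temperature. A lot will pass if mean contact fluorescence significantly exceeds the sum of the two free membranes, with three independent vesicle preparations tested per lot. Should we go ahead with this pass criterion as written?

The criterion assumes that only antibody bridging can make a contact brighter than two free membranes, so the question is whether a dead lot could pass.

Simple membrane overlap is already covered by comparing against the sum. Adhesion to the well is limited by casein and would not readily concentrate protein between vesicles. Excess antibody could hide bridging by occupying targets singly, but 2 pmol in 200 µL is 10 nM complex, so your antibody is only equimolar. Binding both arms on one vesicle could also weaken the signal, but neither effect would produce a false pass.

The harder problem is that the coated vesicles might adhere without antibody. Taking POPC as 760 g/mol, 1.6 µg is about 2,100 pmol of lipid. At 2%, that gives 42 pmol of Ni-NTA, with roughly 21 pmol facing outward for only 2 pmol of protein. Spare sites on a neighboring vesicle could capture His tags, particularly on any oligomers in the refolded preparation. The complexes might also associate weakly across the gap, directly or through their dyes, since membrane confinement can make weak interactions effective.

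Any of these would draw labeled protein into contacts and give exactly your passing result. I don't know that this happens with your complex, but nothing in the design excludes it. Forty contacts and three preparations would only make such a background more statistically convincing.

So I would not adopt the criterion as written. Split each coated preparation, give one half the lot and the other matching buffer without antibody, and select and image contacts identically. Pass a lot only if its contact-to-summed-membrane ratio exceeds both one and the paired antibody-free ratio by a preset margin, treating preparations as the replicates.

I expect active lots to pass. I am unsure how large the background will be, but confident that you need this comparison to attribute enrichment to the antibody.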